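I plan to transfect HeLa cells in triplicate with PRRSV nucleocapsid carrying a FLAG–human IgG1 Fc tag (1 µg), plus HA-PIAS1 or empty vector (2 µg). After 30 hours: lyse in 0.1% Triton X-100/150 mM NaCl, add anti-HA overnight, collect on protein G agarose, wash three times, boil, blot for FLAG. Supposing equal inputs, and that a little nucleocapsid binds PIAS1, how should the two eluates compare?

Both eluates should show a strong FLAG band of about the same intensity, with or without PIAS1.

The reason is the tag. Protein G binds human IgG1 Fc tightly, so the beads will capture the nucleocapsid fusion directly, without needing anti-HA or PIAS1. Three washes will not remove it, and the little brought down through PIAS1 will be lost against that background. Ordinary stickiness is minor by comparison, and matching bands would say nothing about whether the proteins interact.

I should use FLAG-only nucleocapsid for this immunoprecipitation. Alternatively, I can omit anti-HA, capture the fusion on protein G and blot for HA-PIAS1, using FLAG–Fc alone as the negative control.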